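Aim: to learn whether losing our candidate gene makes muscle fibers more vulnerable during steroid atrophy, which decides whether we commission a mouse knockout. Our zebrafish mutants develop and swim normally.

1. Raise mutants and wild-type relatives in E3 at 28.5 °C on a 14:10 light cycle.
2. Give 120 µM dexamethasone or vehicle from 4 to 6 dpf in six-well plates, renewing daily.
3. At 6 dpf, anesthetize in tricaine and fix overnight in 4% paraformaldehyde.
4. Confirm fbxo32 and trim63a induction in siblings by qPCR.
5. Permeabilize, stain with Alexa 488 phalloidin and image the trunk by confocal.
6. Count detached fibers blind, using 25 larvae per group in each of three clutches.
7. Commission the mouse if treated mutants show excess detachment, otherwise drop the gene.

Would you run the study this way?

The decision depends on whether a vulnerable fiber would actually detach under these conditions, because a negative result ends work on the gene.

One concern is that dexamethasone might fail to reach the muscle or trigger atrophy signaling. Daily renewal and the fbxo32 and trim63a measurements address that reasonably well. Another is that fixation or permeabilization could create or hide lesions. However, the larvae are anesthetized first, all groups are processed alike, and retracted fibers are usually conspicuous with phalloidin. Developmental defects could also masquerade as steroid sensitivity, but the mutants develop normally, and the vehicle groups would reveal any baseline damage.

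The more serious concern is mechanical. Steroids mainly make fibers thinner, whereas detachment happens when contractile force exceeds the strength of the attachment at the myoseptum. Larvae in six-well plates swim in brief bouts against little resistance, and nothing in the protocol makes them work hard. A mutant fiber could therefore be substantially weakened yet remain attached. Normal swimming does not exclude this, and atrogene induction confirms a drug response without showing that the attachments were challenged. Both genotypes could score near zero, and the gene would be dropped without its proposed role having been properly tested.

The study should therefore go ahead with one change, which is to add a standardized mechanical challenge before fixation. Split each genotype and treatment group into rested and loaded larvae, keeping 25 per group, and have the loaded larvae swim in viscous methylcellulose, with roughly 1% for an hour or two as a starting point. Adjust the load in a pilot until treated wild types show slight but measurable damage, and check that the genotypes swim comparably. Commission the mouse if dexamethasone increases detachment more in mutants than in wild types, and consider dropping the gene only if the loaded comparison is also negative. The risk of a false negative in the original design seems substantial, although whether this mutant has hidden fragility remains unknown.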